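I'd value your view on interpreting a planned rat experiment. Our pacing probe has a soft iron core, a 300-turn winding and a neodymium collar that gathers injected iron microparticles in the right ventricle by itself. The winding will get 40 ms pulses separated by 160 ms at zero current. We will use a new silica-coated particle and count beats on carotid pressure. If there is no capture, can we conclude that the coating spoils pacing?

Part of your probe goes on pulling when the power is off. Whenever a freely moving mass is meant to tap something repeatedly, a background attraction can keep the two in contact, turning each tap into a squeeze.

A collar strong enough to collect iron from flowing blood may well do that. A holding current between pulses nearly eliminates capture, probably because the particles cannot loosen and accelerate into the wall again. That a permanent magnet does likewise is my suspicion rather than an established result, but it means that you might blame the coating for a failure that bare iron would share.

The field itself needs to vanish for most of each cycle, even though some particles will escape. Remove the collar and collect with the winding, at about 0.2 T and 42 T/m, during injection and for another 30–60 seconds. Then pulse at twice that current with your existing timing, having checked with a Hall probe that the gaps are free of field. Suspect the new particles only if they fail under those conditions while matching uncoated ones capture.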